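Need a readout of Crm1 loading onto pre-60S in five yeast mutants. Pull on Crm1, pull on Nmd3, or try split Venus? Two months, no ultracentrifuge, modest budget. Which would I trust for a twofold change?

I'd pull on Nmd3. Crm1 has too many other cargoes, and split Venus traps interactions irreversibly, so I wouldn't trust it for twofold.

Use functional, endogenously tagged Nmd3 and magnetic beads, binding for 30 to 60 minutes. Standard Tris/acetate/magnesium/Triton buffer can lose Crm1, so try 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and NP-40 (0.5% for lysis, 0.2% thereafter). Quantify Crm1 against both Nmd3 and Rpl3, with a dilution series and four biological replicates. Free Nmd3 can also bind Crm1, so confirm hits with Arx1 as bait.

Spend the first fortnight establishing a reproducible wild-type signal over untagged, since this buffer is unproven for quantitation and EDTA may disrupt particles. If it fails, use magnesium buffer with 2 to 5 µM GTP-loaded Gsp1-Q71L at lysis. Added Gsp1 measures competence to load, so use mild formaldehyde crosslinking instead if you need occupancy in cells. Rpl25-GFP localisation is a cheap check that export is affected.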